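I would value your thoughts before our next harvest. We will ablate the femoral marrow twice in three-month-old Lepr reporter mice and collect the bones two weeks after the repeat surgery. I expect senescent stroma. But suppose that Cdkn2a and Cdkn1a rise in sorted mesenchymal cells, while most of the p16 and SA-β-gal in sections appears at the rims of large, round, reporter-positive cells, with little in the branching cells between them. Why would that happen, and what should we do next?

Those round cells are probably adipocytes. Repeated injury converts some stromal cells into fat cells that keep the Lepr reporter, and at your time point these can carry most of both stains.

The reason for the rise in markers is less settled. Conversion itself is a likely explanation, but stromal cells might become senescence-like before converting, or enter a p21-dominated state that your stains miss. Your sorted fraction probably contains few adipocytes, so its transcripts would leave a stromal contribution possible. Bulk qPCR cannot identify the expressing cells, however.

Start by pairing each stain with perilipin and LepR in injured and control sections. Score adipocytes on their own, then see whether perilipin-negative, LepR-positive cells still exceed controls. One workable independent check uses separate p16-creER reporter mice, given 2 mg of tamoxifen intraperitoneally two days before harvest and co-stained in the same way.

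If excluding adipocytes removes the staining increase, report it as adipocyte-associated and leave the mechanism open. Hold back any claim of stromal senescence until the stroma shows its own increase, supported by an arrest or DNA damage marker.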